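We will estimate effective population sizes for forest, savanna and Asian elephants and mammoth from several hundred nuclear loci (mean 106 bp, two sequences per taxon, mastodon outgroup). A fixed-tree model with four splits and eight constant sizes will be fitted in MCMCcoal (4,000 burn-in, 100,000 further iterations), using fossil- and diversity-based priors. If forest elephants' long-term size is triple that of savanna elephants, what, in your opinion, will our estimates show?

Your estimates should show a clearly larger effective size for forest than for savanna elephants, at roughly threefold, though with a fairly wide interval. A point estimate anywhere from about twofold to fourfold or a little more would be unsurprising.

Two sequences per taxon may look too few, but unlinked loci have largely independent genealogies, so several hundred loci sample each population's history several hundred times. Each short locus says little alone, yet together they supply roughly 30,000 to 50,000 bases. At plausible diversities of a few differences per 10,000 bases in savanna elephants and triple that in forest elephants, you might see around 15 differences against 45. That is enough to separate them, with roughly 30% uncertainty in the ratio.

Uncertainty in the fossil calibration rescales both sizes together and largely cancels from the comparison. The constant-size model returns a long-term average, which is the quantity you want. With reasonably broad priors and the usual convergence checks, the design is adequate to recover this contrast.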